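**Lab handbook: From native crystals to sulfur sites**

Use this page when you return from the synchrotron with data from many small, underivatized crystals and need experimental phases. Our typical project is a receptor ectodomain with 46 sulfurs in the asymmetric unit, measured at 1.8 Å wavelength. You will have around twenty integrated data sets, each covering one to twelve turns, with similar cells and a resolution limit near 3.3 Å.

1. Merge everything in phenix.scale_and_merge first, using consistently indexed, unmerged data with Friedel mates separate. Its local scaling and anomalous weighting protect a 1% signal that default AIMLESS processing can obscure. This choice alone can determine success.
2. Reduce minimum_datafile_fraction from 0.30 to 0.05, or below your smallest-to-largest ratio of observation counts, so that brief sweeps are included.
3. Keep crystals with no anomalous correlation of their own, since the signal emerges in combination. Remove those that are truly non-isomorphous.
4. Compare alternative merges in SHELXC, including BLEND clusters merged in Phenix. Our preference rests on one protein, and XSCALE remains untested against it.
5. Look for an overall half-set anomalous correlation of roughly 0.6 or better, multiplicity of a few hundred, and I/σ well above 100. Treat these as guides, remembering that merely respectable statistics often fall short. Add long, low-dose sweeps if the signal is still weak.
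6. Run up to 10,000 SHELXD trials, cutting where d″/σ reaches about 1.3–1.4 to limit noise. Confirm a distinct high CCall and CCweak group by density modification, because scores alone are not proof.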